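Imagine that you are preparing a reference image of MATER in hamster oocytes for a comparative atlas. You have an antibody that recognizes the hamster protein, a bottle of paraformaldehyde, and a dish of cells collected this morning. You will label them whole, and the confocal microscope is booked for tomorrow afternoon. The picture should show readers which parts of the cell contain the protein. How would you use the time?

Most of you would leave the antibody on overnight to help it penetrate. In mouse oocytes, that can give lattice proteins like MATER a bright, false rim. Time is the main culprit, since waiting overnight in buffer does it too. So fix, permeabilize, block briefly, and give the primary one hour at room temperature today. Not every lab sees this effect, and hamsters may differ, so hold some fixed cells until tomorrow and stain them identically. If edge brightness divided by interior brightness rises with the wait, your handling made that rim.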